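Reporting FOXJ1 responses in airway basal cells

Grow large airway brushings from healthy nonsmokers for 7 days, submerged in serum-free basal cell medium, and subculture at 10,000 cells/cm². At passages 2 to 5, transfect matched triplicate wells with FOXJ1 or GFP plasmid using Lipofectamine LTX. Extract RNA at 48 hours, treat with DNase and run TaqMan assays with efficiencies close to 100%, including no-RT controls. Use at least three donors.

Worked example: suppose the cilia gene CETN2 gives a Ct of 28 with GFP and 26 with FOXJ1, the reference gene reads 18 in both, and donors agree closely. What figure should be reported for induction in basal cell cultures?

Report a fourfold induction of CETN2 mRNA in FOXJ1-transfected cultures relative to GFP controls at 48 hours.

Subtracting the reference Ct gives a ΔCt of 10 with GFP and 8 with FOXJ1, so ΔΔCt is −2. With efficiencies close to 100%, each cycle represents a doubling, and relative expression is 2² = 4. The reference gene is steady, both arms receive the same transfection reagent, and the donors agree closely.

Only some primary basal cells take up plasmid, so the RNA comes from a mixture of transfected and untransfected cells. That would matter if the claim concerned induction per transfected cell, which is probably larger. Here the quantity wanted is the response of the culture, which RNA from the whole well measures directly, so no correction is needed.

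For the final report, average the triplicate wells within each donor, calculate the mean ΔΔCt and its confidence interval across donors, and convert these to fold changes. In this example the entry is 4.0-fold, or a log₂ fold change of 2.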